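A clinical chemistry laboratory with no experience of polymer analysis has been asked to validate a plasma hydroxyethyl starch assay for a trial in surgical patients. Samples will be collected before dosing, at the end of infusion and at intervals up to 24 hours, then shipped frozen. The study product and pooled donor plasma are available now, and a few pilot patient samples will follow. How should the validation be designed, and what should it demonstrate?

I would validate alkali digestion, ethanol precipitation, acid hydrolysis and o-toluidine measurement of total glucose under ICH M10. Hexokinase misses substituted glucose, and circulating HES becomes more substituted even during infusion, so enzymatic results can read low from the first postdose sample despite good QCs.

1. Calibrate with study product in pooled plasma, initially at 0.2 to 20 mg/ml.

2. Run four QC levels, five replicates each, in three runs. Require bias and CV within 15%, or 20% at the quantification limit.

3. Test six individual blank plasmas, high glucose, haemolysis, lipaemia and other trial fluids for interference.

4. Demonstrate dilution integrity, negligible carryover and stability through handling, shipping, storage and three thaws.

5. Use pilot samples to confirm predose background, 24 hour sensitivity and reproducibility on reanalysis.

The enzymatic bias in patients is uncertain, so run both assays on early and late pilot hydrolysates. Require agreement only in freshly spiked, ice-cold plasma, never in end-of-infusion samples. Have a specialist laboratory compare several by an independent method, adding SEC if size matters.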